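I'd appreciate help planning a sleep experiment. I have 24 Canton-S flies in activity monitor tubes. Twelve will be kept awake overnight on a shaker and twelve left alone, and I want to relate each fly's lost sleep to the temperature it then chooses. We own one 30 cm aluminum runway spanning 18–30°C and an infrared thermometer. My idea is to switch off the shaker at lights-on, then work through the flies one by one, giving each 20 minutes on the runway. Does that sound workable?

Each reading reflects where a fly settles, given its state at that moment. Settling is quick, taking about three minutes for a fly alone. Its state changes more slowly: preference rises through the day, and the warm shift from sleep loss, roughly 1–2°C, can vanish after two hours of recovery sleep.

Your queue would last nearly nine hours with handling, so most deprived flies could recover before their turn, and you might conclude that sleep loss does nothing. The 20-minute wait comes from group assays and gains you very little here. One reading at three minutes gives much the same value, with no tracking.

1. Check the timing beforehand, since it has only been established on a small scale. Compare 3, 10 and 20 minutes with about a dozen flies each, including deprived ones. Keep three minutes unless the drift is meaningful beside a 1–2°C effect.
2. Choose a fixed two-hour window. Three minutes plus two for handling gives 120/5 = 24 flies. Mid-afternoon leaves room for shifts in either direction, but would mean extending deprivation until then. For strictly overnight deprivation, use the first two hours after lights-on.
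3. Stagger removal from the shaker so that every deprived fly has the same short interval, say five minutes, before its trial. Even a two-hour queue would otherwise allow recovery.
4. Coat the walls and ceiling with Fluon, and equilibrate the gradient for ten minutes. Hold the room near 25°C and 50–65% humidity under unchanging light.
5. Check your infrared thermometer against a contact probe, because the aluminum and any plastic lid can mislead it.
6. Alternating deprived and control flies, introduce one, leave it for three minutes and measure once where it is sitting.
7. Log the value against its monitor tube, retrieve it and recheck the gradient.

You can then compare the groups and plot preference against sleep lost. For more flies, repeat the same window on other days.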